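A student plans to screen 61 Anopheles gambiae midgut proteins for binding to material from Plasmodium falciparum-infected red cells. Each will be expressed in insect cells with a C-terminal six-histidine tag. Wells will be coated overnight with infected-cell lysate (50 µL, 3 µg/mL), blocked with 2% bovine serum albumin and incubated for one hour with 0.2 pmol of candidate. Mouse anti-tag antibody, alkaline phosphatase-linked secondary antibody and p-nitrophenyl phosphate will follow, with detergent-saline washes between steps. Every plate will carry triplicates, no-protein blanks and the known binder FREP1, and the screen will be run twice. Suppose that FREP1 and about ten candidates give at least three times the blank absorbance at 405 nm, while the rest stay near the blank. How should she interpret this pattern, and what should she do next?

Let's ask what this assay needs from its coating. With a purified antigen, we can assume that the detection reagents ignore it and that we know what is being bound. Here we have a crude mixture, so both assumptions deserve a look.

Could the histidine tag stick to it, perhaps through haem or metal-bearing material? To explain the hits, that would have to generate a threefold signal. Yet about fifty proteins carry the same tag at the same dose, roughly 4 nM, and stay near blank. Tag exposure can vary, but general tag stickiness fits this pattern poorly.

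The parasite also makes histidine-rich proteins that an anti-tag antibody might recognise, and lysate can contain phosphatases. Both would contribute to coated wells without candidate, however, so our blanks already account for them.

What remains is the identity of the partner. Our coating contains red-cell material and albumin as well as parasite proteins, so a hit need not be parasite-specific. That is a question for the follow-up.

We should read the pattern as a working screen, with FREP1 behaving properly and about ten candidate binders to infected-cell lysate. We keep those that repeat in both runs, without treating absorbance as affinity or negatives as proven non-binders. Next we titrate purified hits against infected lysate, matched uninfected lysate and albumin alone, looking for saturable, preferential binding. We then test the survivors on intact parasites, especially sexual stages and ookinetes, before using antibody feeding or knockdown to ask whether they affect mosquito infection.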